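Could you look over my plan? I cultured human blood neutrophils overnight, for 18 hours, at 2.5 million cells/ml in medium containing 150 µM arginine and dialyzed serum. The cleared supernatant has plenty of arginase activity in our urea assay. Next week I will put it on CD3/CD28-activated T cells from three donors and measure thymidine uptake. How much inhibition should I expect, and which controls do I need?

Expect increased proliferation, possibly severalfold. Neutrophils release a small stimulatory factor within minutes, whereas their arginase needs about 48 to 72 hours of conditioning to dominate. Your urea assay measures capacity under optimized conditions, so it cannot show that arginine will run out in time to stop division.

Keep your overnight sample, and add harvests at 30 minutes and 24, 48 and 72 hours, spanning 0.25 to 5 million neutrophils/ml. Prepare each with and without 1 mM nor-NOHA from the start. Include inhibitor-only and arginine-free controls, and measure arginine at harvest and after T cell culture.

Activate the T cells for 48 hours, pulse with thymidine for 16 hours, and divide counts by each donor's activated medium control. The inhibited arm shows the available stimulation, and the gap between arms shows the arginase effect. Confirm increases by dye dilution. Check suppression by adding 500 to 1,000 µM arginine, expecting rescue above control.

These timings rest on limited evidence, so let your own series locate the crossover, and compare with complete serum before generalizing.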